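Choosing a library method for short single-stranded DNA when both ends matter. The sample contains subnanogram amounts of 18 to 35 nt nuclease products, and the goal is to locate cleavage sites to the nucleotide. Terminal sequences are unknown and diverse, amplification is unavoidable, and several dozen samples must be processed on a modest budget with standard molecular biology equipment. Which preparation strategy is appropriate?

I would use splinted single-stranded ligation, such as SRSLY or the inexpensive, homemade Santa Cruz Reaction. Adapters with random overhangs capture both native ends in one reaction, without end polishing or tailing.

Treat with T4 polynucleotide kinase and ATP to make the ends ligatable, then heat denature and snap chill. Titrate adapters to limit dimers, choose cycle numbers by qPCR, and use unique dual indexes. Standard cleanups lose these fragments, so use ethanol precipitation with glycogen before ligation and PAGE purify the pooled libraries.

Include a blank and a synthetic 18 to 35 nt pool with randomized ends to measure bias. PCR mispriming on adapter-like insert bases may create false 3′ ends, so if your adapter's first three bases are enriched in the reference immediately after reads, discard the matching reads. If recovery of the shortest fragments is poor, ssDNA2.0 is the more laborious fallback.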